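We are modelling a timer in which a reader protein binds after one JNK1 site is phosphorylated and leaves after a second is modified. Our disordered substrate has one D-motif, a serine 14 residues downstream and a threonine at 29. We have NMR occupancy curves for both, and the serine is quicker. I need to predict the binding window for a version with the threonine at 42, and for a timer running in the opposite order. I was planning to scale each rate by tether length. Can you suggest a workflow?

Your curves arise from a docked kinase encountering both sites on a flexible chain and modifying them with different efficiencies. Over about 13 to 43 residues downstream, those efficiencies mainly reflect the acceptor, with serine faster than threonine, and its flanks. Scaling by tether length would predict a longer window than you are likely to get. Start by assuming that moving to 42 changes little, and tune the timer through sequence.

First, keep both sites downstream and within that span. An upstream site could be so slow that the timer never switches off.

Second, use serine for the opening site and threonine for the closing site, each followed by proline. Make their flanks comparably efficient, because context can override acceptor preference. For the opposite order, exchange just the acceptors, and confirm that the reader still recognises them.

Third, assign peaks using single alanine mutants, fit p(t) = 1 − exp(−kt), and verify that both sites approach full occupancy.

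Fourth, obtain r = k_fast/k_slow for each construct. When the opening site hits 90%, the closing site is already at 1 − 0.1^(1/r), which is 68% at r = 2 but 21% at r = 10. Closure is 95% complete at about 3/k_slow.

Fifth, if the order stays put, equalise the flanks further or move them with their acceptors.

Sixth, inspect the curves for lags and the alanine mutants for altered rates. If the sites are independent, model the fraction available for binding as [1 − exp(−k_fast t)] × exp(−k_slow t). Only r/(1 + r) of molecules pass through that state.

Treat the predictions as provisional. They rest mainly on one scaffold, experience in other labs is mixed, and reversal with matched flanks still needs testing. Measure the construct at 42 and the exchanged construct before fixing your parameters, and do not carry these rules over to another kinase untested.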